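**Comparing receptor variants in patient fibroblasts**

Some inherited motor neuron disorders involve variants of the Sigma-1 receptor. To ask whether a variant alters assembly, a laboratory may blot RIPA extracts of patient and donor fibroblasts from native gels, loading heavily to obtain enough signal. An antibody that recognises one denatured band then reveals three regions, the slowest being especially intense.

Although it resembles a large complex, the slowest region is probably background, which denaturing validation can miss. Counting it can obscure differences between genotypes. Include receptor-knockout fibroblasts and accept only signals that they lack, because this pattern has not been established across cell types. Lighter loading should diminish the slowest region but cannot identify it. Next, check that antagonist treatment of donor cells (2 µM BD-1047 for three hours) transfers signal from the fastest region, P, to the intermediate one, O. With both verified, compare genotypes using the oligomer fraction O/(O+P).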